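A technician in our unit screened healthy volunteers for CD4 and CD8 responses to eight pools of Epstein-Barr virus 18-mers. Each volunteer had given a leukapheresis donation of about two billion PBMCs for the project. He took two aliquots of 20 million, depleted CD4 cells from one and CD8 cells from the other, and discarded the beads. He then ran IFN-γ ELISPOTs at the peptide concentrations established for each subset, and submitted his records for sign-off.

His procedure is sound. Discarding the captured cells matters when blood limits the number of wells. In that case, a single anti-CD8 separation halves the requirement, because the bead-bound cells can supply the CD8 assay while the unbound cells supply the CD4 assay. Here each donation holds about fifty times what he used, so saving cells would add nothing to the screen. Each subset also already receives its own dose. He should continue with the two depletions and analyse the plates against their negative controls as usual.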